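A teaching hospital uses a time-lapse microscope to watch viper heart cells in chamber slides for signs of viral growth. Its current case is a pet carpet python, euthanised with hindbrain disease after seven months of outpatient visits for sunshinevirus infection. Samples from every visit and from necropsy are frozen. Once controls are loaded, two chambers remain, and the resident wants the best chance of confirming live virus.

Growth requires infectious particles in the inoculum. Lesions record injury, which can outlast those particles, so chronically damaged brain may grow nothing. Shedding continues but fluctuates, so the strongest of many oral-cloacal swabs should usually beat the final one. It follows that the first chamber gets the swab with the highest qPCR load, clarified and filtered at 0.45 µm to reduce contamination. The second gets clarified, pooled liver and kidney homogenate, which often yields virus, though evidence is sparse. Because qPCR also counts noninfectious material, keep another strong swab in reserve.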